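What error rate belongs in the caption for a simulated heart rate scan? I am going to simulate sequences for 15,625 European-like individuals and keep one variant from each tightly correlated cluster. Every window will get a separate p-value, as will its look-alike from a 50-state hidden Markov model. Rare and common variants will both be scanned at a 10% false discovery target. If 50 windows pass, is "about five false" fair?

Best answer: No, expect more. In simulated European-like sequences tested window by window, those look-alikes, called hidden Markov knockoffs, exceed the target for both rare and common variants, despite thinning. Five sets of sequential regression knockoffs hold it, so build those.

First, make sure your clusters use |r| > 0.75, and read each hit as implicating entire clusters. Visit the retained variants in order, regressing each on up to 25 of its most correlated neighbours (the cube root of 15,625), within 100 kb and with |r| > 0.05, plus any knockoffs those neighbours already have. Fitted values plus permuted residuals give the knockoffs. Generate all five sets together.

Next, calculate T = −log10(p) the same way for all six versions of a window, adjusting for 10 leading ancestry principal components. The top scorer wins, by a margin equal to its T minus the median of the others. With R real wins and K knockoff wins at margins of t or more, find the lowest t for which (1 + K)/(5 × max(1, R)) ≤ 0.10, and take those real winners.

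Before writing the caption, simulate a few hundred traits with known causes on a typical 200 kb of your genotypes. For rare and common variants separately, average the fraction of selected windows holding no causal variant, with empty selections counted as zero. Boost the signal and rerun if selections barely occur.

Follow-up from the asker: How much can I trust this if I later restore all the variants or use real genomes? And what if it misses the target?

Reply: It holds for thinned simulations like yours. To keep every variant, bar cluster mates as predictors and permute their residuals jointly. With real genotypes and simulated traits, that version holds the target when hits within 100 kb of a causal window count as correct, but control for exact windows is not established. Stay with thinning now, and recheck whenever the data change. If either average exceeds 10% beyond simulation error, put that measured rate in the caption.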